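Even the plug of compost has to be washed off the roots. I've been reading about wheat without its zinc storage transporter, for which plain compost holds enough zinc to prevent seed set. Adding more can't reduce a yield that is already nil.

Then there are glioblastoma cells, whose interferon pathway can be switched on by something unknown in platelet lysate medium, probably muting their apparent response to drugs. Both times, a true baseline has to be made by removing a supply.

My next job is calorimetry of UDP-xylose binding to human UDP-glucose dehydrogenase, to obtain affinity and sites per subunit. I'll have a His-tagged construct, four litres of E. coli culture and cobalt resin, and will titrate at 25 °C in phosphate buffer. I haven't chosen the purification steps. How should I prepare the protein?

Counting sites presumes that they start vacant, and my protein will have been steeped in cytoplasm. That's my compost or lysate. Specifically, this enzyme picks up UDP-4-keto-xylose, the inhibitor behind its seemingly natural lag and inflated Km values. With about three-quarters of the sites filled, I'd expect too few sites or deceptively weak binding.

Moving it into clean buffer, as one moves cells into new medium, won't work: the ligand survives dialysis and gel filtration. I'll strip it on the resin with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, keeping glycerol out and watching until the 260 nm peak finishes. After elution and dialysis, I'll boil and spin an aliquot, and divide the supernatant's A262 (1 cm path) by 9,820 for molar nucleotide. I'll titrate only when nucleotide per subunit approaches zero.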